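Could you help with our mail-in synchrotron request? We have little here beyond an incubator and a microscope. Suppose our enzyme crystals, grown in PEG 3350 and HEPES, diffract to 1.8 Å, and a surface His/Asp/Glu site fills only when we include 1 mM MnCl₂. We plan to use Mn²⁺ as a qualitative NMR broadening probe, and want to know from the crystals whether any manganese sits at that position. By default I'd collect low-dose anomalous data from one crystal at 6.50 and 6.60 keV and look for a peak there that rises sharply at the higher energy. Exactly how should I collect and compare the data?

The manganese K edge is near 6.54 keV, so the proposed energies bracket it, with f″ rising from about 0.5 to about 4 electrons. Density that appears with MnCl₂ could conceivably be chloride or a contaminating metal, but chlorine, calcium, iron, nickel and zinc have no edge in this interval. None would give that jump. The chemical shift of the edge and normal calibration errors amount to several eV, comfortably inside the bracket.

What else changes between the datasets? Absorption is appreciable near 1.9 Å, but differs by only a few percent between these energies. Accumulated dose also differs, but if I collect the lower energy first, damage should weaken the later peak and so cannot plausibly mimic a sharp rise. Using one crystal removes variation in occupancy between crystals. Partial occupancy would reduce the signal, but the question is only whether any manganese is there.

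I would cryoprotect in mother liquor that retains the 1 mM MnCl₂, so the metal does not wash out, asking the facility to harvest and cool the crystals if necessary. I would request 360° at 6.50 keV and then the same sweep at 6.60 keV, at 100 K, with 0.1 to 0.2° images and roughly 1 MGy or less per sweep. Data to about 2.5 Å are ample.

I would process both with Friedel mates separate and consistent indexing, then calculate anomalous difference maps to the same resolution, using phases from the same model with the metal omitted. Cysteine and methionine sulfur peaks should stay nearly constant, giving a built-in reference for the peak height at the site.

I would submit the two-energy experiment as proposed. A clear peak at 6.60 keV, say above 5σ, that is much weaker or absent at 6.50 keV while the sulfurs hold steady, places manganese at that site with very little risk of misidentification.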